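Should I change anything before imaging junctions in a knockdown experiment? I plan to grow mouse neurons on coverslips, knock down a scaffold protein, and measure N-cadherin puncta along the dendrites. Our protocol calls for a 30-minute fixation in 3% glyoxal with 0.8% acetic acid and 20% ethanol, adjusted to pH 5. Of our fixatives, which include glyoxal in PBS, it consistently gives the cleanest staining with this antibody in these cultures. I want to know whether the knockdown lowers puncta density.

Most people would reach for the lab's established protocol, and here that is the right choice.

There is a setting in which this sort of recipe causes trouble. When mouse heart is fixed overnight, including 0.8% acetic acid in 3% glyoxal costs severalfold in N-cadherin signal-to-noise, at least with one antibody. For that job, you would start with 7.5 mL of 40% glyoxal in 92.5 mL of PBS and add nothing else.

You share the target protein, but you are briefly fixing cultured cells, where acid is reported to help. The deciding fact is that your mixture already outperforms glyoxal in PBS with your own antibody and cultures. A direct comparison is exactly how one settles the question outside heart, and you have the answer.

Fix control and knockdown coverslips together for the usual 30 minutes, stain them in one batch, and image them at identical settings. Count puncta per unit length of dendrite using the same detection rule throughout. Keep your acidified fixative and run the experiment.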